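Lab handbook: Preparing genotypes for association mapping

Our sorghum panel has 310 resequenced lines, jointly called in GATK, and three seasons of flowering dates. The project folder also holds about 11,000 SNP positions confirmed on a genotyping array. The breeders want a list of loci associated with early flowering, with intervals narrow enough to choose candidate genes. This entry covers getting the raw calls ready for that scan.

1. Remove array markers showing QD < 2, FS > 60, MQ < 40 or SOR > 3 in our raw calls. A confirmed polymorphism can still be badly measured by our reads.
2. Use only the survivors as training and truth for variant quality score recalibration (VQSR). Otherwise the model learns to accept artifacts, and the 99.9% tranche lowers its cutoff to retain bad markers.
3. Recalibrate the raw callset and map with the passing SNPs. Likely false SNPs admitted by an uncleaned list can distort the linkage disequilibrium that defines candidate intervals.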